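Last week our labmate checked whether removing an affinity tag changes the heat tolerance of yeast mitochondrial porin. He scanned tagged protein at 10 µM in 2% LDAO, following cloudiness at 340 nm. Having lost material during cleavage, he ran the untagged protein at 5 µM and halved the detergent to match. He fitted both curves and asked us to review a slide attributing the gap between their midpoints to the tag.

The slide cannot yet support that claim, because the tag and the concentrations changed together. Halving the detergent preserved the molar ratio at roughly 8,600:1, yet the same barrel can aggregate earlier in the weaker mixture. Losing detergent seems to cost more than diluting protein gains. A large surplus of micelles does not rule this out.

He should spend some of his abundant tagged protein on two sets of samples. One should span a fivefold protein range at 1% LDAO. The other should span an eightfold range of both components at 8,600:1. After checking circular dichroism spectra and looking for oligomers, he should scan both sets and graph midpoint against concentration. The first set alone could mislead him: it may show that dilution delays aggregation, while the second, which mirrors what he actually did, shows the reverse. These trends are known from just one barrel variant in LDAO, so he cannot borrow a correction.

To settle the tag question, he should then compare independent preparations of both forms under one condition, such as 5 µM, 1% LDAO and 1°C/min.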